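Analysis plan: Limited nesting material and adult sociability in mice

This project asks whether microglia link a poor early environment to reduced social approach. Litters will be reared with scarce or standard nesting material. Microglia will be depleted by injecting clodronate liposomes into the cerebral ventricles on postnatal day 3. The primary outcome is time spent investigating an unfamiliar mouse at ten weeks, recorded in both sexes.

**Groups.** Each nesting condition will include uninjected, saline, empty liposome and clodronate arms. Empty liposomes alone are an insufficient control because they may disturb neonatal microglia. Depletion could then prevent a deficit produced jointly by rearing and injection. The evidence is limited and comes from rats, so we will test this directly.

**Primary analysis.** Within each arm and sex, we will subtract the standard-nesting mean from the scarce-nesting mean. We will compare these differences through interaction contrasts with 95% confidence intervals, accounting for litter.

**Interpretation.** We will infer microglial involvement in the rearing effect alone only if all three controls show comparable deficits and clodronate reduces the deficit. Impairment restricted to empty liposomes will suggest a vehicle interaction. Impairment restricted to both injected controls will point to the procedure.

**Supporting checks.** Additional pups will provide microglial morphology, including percentage unbranched, about 24 hours after saline or empty liposomes. Tests will be two-sided. We will also track repopulation and assess whether clodronate changes sociability after standard rearing.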